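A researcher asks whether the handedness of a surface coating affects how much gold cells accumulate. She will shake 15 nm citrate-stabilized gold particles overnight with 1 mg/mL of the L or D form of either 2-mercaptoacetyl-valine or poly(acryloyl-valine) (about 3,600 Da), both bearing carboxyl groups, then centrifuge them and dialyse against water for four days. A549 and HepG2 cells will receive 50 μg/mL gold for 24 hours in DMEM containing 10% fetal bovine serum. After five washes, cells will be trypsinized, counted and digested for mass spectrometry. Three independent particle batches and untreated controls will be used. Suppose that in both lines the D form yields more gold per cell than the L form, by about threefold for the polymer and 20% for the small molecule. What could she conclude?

Let's put rough numbers on the board. A 15 nm gold sphere weighs about 3.4 × 10⁻¹⁷ g, so 50 µg/mL means 1.5 × 10¹² particles and about 10 cm² of surface per millilitre.

Does anything run out? Covering that surface takes roughly 10 µM thiol, while the coating solutions supply about 5 mM small molecule or 280 µM polymer, an ample excess at ordinary colloid concentrations. Serum provides several milligrams of protein per millilitre against the few micrograms needed for a corona. Even if 200,000 cells each took up 100,000 particles from a millilitre, they would remove only about 1% of the dose. So we have no shortage of ligand, protein or particles.

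Could settling set the result? Single particles sink roughly 0.2 mm per day but diffuse about 2 mm, so diffusion dominates. A threefold delivery difference would require substantial aggregation of just the D form. Mirror-image coatings should have the same charge and salt tolerance, and carboxylated polymers stabilize particles well. An accidental preparation difference is unlikely to recur across three batches. Serum proteins could distinguish the forms, but that would itself be an effect of handedness.

Could leftover medium supply the signal? If each wash leaves roughly 5% behind, five washes reduce 50 µg to about 0.02 ng, far below the hundreds of nanograms in our uptake example. Particles bound to the cell surface can remain, so we are measuring cell-associated gold.

She could therefore conclude that coating handedness affects gold accumulation in both lines under these conditions, with D favoured about threefold for the polymer. The small-molecule effect points the same way but is modest, and holds to the extent that 20% exceeds her batch scatter. The measurements leave open whether cells recognize the coating directly or through adsorbed serum proteins.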